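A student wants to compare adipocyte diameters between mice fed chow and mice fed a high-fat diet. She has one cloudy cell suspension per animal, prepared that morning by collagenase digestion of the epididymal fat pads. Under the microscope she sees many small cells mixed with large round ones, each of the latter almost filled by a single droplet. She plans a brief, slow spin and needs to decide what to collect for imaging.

Collect and wash the floating layer as usual. Averaging lipid and the remaining cell contents by volume gives a density near 0.91f + 1.06(1 − f) g/mL, so cells rise in buffer once their lipid fraction f exceeds about 0.4. A droplet spanning nine tenths of a cell gives f = 0.9³ ≈ 0.73, or 0.95 g/mL.

Adipocytes differentiated in culture, such as day-six OP9, can pellet, so those preparations need both fractions checked. Hers are mature cells taken directly from tissue, and flotation is the right way to collect them.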